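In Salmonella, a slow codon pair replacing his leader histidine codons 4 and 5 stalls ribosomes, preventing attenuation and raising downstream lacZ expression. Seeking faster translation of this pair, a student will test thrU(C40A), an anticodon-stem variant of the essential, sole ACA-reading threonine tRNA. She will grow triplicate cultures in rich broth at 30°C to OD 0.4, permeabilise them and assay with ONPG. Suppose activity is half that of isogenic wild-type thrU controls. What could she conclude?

Let's start with what the yellow colour measures, which is active β-galactosidase per unit of cells. We hope the chain runs from faster translation of the codon pair, through less stalling and more attenuation, to less enzyme. But between the attenuator and the colour, ribosomes must also translate roughly a thousand codons of lacZ, using the same altered tRNA.

Now let's suppose the pair is translated no faster at all. This tRNA is the only reader of ACA, so if the stem change impairs its folding, charging or decoding, nothing can cover for it. Ribosomes would linger at ACA codons in lacZ and throughout the cell. Pauses in lacZ can uncouple translation from transcription, encouraging premature termination and message decay, while a wider translation defect changes growth and protein synthesis. We would again see less enzyme.

Could that be as large as twofold? For a variant of an essential tRNA with no backup, acting on a long reporter, it readily could. Harvesting at the same OD matches cell density without matching translational capacity, and the wild-type thrU control lacks the very defect we are worried about. Both explanations predict her result.

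To separate them, we put both thrU alleles into a strain with the same promoter and lacZ but with the attenuator deleted, so that leader speed no longer matters. We also compare them with a leader stalled by an unrelated pair lacking threonine codons. If those reporters also halve, the effect is general. If they hold steady while the test reporter halves, we have good evidence for faster translation of her pair.

For now, she can conclude only that thrU(C40A) halves the output of this reporter. She cannot attribute that to faster leader translation until she shows a drop beyond any seen in those controls.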